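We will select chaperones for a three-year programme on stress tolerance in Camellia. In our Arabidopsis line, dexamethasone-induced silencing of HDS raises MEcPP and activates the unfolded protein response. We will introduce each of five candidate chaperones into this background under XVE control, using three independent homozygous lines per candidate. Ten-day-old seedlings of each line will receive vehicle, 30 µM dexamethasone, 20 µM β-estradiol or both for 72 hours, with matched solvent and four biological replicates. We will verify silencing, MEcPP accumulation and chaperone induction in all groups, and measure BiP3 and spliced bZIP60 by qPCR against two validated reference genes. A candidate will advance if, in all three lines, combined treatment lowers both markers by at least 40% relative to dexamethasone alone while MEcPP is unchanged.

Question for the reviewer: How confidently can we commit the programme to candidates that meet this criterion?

The criterion rests on comparing combined treatment with dexamethasone alone, and much of that comparison is well protected. Solvent is matched, each line serves as its own control, and agreement among three lines makes an insertion effect unlikely. Two validated reference genes limit normalisation errors. Verifying silencing and unchanged MEcPP also excludes the obvious worry that the second induction simply weakens the first.

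However, the combined group receives 20 µM estradiol and contains an activated XVE transcription factor as well as extra chaperone. That much steroid for 72 hours could affect membranes or stress signalling, while strong XVE activity could alter transcription or slow growth, reducing the protein load entering the endoplasmic reticulum. Either could lower BiP3 and spliced bZIP60 with MEcPP unchanged. Every line shares these exposures, so the artefact would replicate across all three. The two markers would also tend to agree, because bZIP60 helps drive BiP3.

The estradiol-only group does not settle this. It also induces the chaperone, and its markers should be near baseline, where suppression of an activated response cannot be seen. If some well-expressed candidates failed while others passed, that would argue against a large shared effect. Yet that outcome is not guaranteed, and even a modest background reduction could carry a weak candidate over the 40% threshold.

There is also a limit to what a true reduction means. A chaperone may relieve misfolding, but it may instead restrain the stress sensors, as BiP can, and so quieten a protective response without making the plant more tolerant.

I would therefore be confident that a passing result was reproducible, only moderately confident that the chaperone caused it, and less sure of any benefit in Camellia. I do not think an induction artefact is the likeliest outcome, but three years is too much to stake on its absence.

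I recommend running the screen with XVE lines expressing an inert protein in the same silencing background, given the same four treatments, and requiring the 40% reduction beyond any seen in those controls. Commit the programme to passing candidates once they also improve growth or survival under the stress you intend to study.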